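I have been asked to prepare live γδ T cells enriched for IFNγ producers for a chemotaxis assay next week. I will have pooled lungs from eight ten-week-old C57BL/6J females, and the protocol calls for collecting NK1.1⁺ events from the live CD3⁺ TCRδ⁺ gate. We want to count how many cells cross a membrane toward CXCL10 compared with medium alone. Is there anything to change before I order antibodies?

What matters most is whether NK1.1 points to the right cells in these animals. I remember that it can point the other way. In lung and lymph nodes from young adult females of one FVB/n colony, it stains the CD27⁻, IL-17-biased population more strongly, so collecting the positives would probably give me the subset I am trying to leave behind. With those mice, I would check the markers against cytokine staining and, if CD27 held up, try a CD27⁺ sort instead.

My animals are C57BL/6J, though. In their lungs, NK1.1 is higher on the CD27⁺, IFNγ-biased cells, just as the protocol assumes. The assay calls for an enriched population, and this is a reasonable way to get one. I have no cause to redesign the gate.

That leaves the ordinary preparations. I need a viability dye, compensation controls and a fluorescence-minus-one tube to place the NK1.1 boundary. Cells will be scarce, so I will use small wells. I am ordering PK136 and sorting the NK1.1⁺ fraction as written.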